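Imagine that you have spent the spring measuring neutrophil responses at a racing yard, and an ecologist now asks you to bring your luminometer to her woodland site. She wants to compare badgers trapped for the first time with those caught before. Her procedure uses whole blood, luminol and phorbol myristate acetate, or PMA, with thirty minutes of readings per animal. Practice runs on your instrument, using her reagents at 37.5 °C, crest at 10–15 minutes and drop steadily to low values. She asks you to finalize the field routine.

The time that stimulated blood takes to reach its brightest point depends on the species and the assay conditions, and your recording must extend well past that point. Horse whole blood, given about 0.9 µM PMA at 37.5 °C, takes something like 50–60 minutes, although the evidence is still limited. For horses you allow at least 90 minutes, because a shorter run can finish with the signal still climbing.

Here the blood comes from badgers, which respond early, and the practice curves show the downturn under the very conditions you will use. So keep her thirty minutes. Another hour would tie up the instrument to measure a fading tail.

Let us walk through the routine. First, write down your main comparison before you see any group results. Second, draw blood into heparin, reserve some for a neutrophil count, and get the assay going within half an hour.

Third, make up the tubes exactly as in the practice runs. A typical recipe is 10 µl of blood, 90 µl of 10⁻⁴ M luminol and 10 µl of 10⁻⁵ M PMA. Give every animal a second tube in which buffer replaces the stimulant.

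Fourth, shield the tubes from light, maintain 37.5 °C, and take a reading every five minutes up to thirty. Glance at each trace as usual to see that it has come down. You would pilot afresh if you altered the temperature, the PMA concentration or the species.

Fifth, divide by the neutrophil count, since a badger with more cells can give more light without those cells being any more active.

Finally, compare the two sets of curves with a mixed model, giving each badger its own random intercept and allowing autoregressive errors. If ages are known, let AIC or BIC judge whether they help. Add peak height and area as supporting descriptions, and expect them to tell much the same story.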